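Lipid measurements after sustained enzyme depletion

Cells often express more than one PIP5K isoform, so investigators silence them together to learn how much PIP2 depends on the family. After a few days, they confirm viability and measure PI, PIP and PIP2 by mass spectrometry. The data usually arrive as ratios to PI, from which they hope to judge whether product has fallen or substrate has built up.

Each ratio arises from two pools, and silencing may shrink both. When PI declines alongside PIP2, the product looks reproducibly preserved and unchanged PIP looks elevated, imitating compensation. Evidence for such declines is limited, so test every condition.

Compare standard-corrected PI in matched cultures, allowing for cell number. Trust the ratios only when the confidence interval excludes shifts that matter. Otherwise, use counts or protein as the denominator. If scatter then obscures the answer, record it as undetermined and titrate an inhibitor with half-hour exposures, measuring PI afresh.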